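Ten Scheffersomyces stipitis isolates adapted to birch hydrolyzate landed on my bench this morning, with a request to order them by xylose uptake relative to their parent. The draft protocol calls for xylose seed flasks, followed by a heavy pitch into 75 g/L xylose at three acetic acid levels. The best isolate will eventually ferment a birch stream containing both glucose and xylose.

With such a heavy pitch, I am mostly measuring the cells I put in, so their history matters. Xylose seeds would skip the glucose-to-xylose switch, and adaptation may have acted there.

I will seed everything, parent too, on each sugar separately and harvest before either is spent. My specific rates will run from time zero, because the delay is part of the trait. Precedent for a reversed order is scant, so I will compare both rankings myself. If they split, our mixed stream calls for the glucose-grown leader.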